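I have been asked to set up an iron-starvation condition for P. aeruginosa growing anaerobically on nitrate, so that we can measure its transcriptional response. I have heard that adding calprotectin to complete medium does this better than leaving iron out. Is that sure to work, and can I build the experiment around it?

Yes, it works in at least one strain under these conditions. Calprotectin raises PrrF and pvdS some 30-fold or more while the cells still grow. Omitting iron all but stops growth and barely moves either transcript. I therefore cannot treat a thin culture as evidence of a response. Cellular iron will not help either, since calprotectin induces without significantly lowering it.

What I cannot assume is that my strain and medium will match, especially as the outcome has not been consistent from lab to lab. I need a small comparison first.

I will purge stoppered, acid-washed glass vials for 2 h with 5% CO2 in N2. From one preculture, I will start triplicates at OD600 0.05 in replete medium, iron-omitted medium and replete medium with 10 µM human calprotectin heterodimer. After 8 h at 37°C, I will measure PrrF. Since the protein captures other metals, I will also check reversal with 5 µM heme.

If omission induces strongly, I will take that cheaper, more specific route. If only calprotectin does, I will order enough for the full experiment.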